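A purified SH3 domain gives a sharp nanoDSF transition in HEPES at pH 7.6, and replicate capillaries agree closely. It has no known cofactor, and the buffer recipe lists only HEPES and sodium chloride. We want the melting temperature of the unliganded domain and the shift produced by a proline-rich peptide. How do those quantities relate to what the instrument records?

Stray metal M that binds only the folded protein adds RT ln(1 + [M]/Kd) to its unfolding free energy. Surface histidines can suffice, so observed Tm equals intrinsic Tm plus a possible metal increment, which replicates share.

Isolating that increment requires driving free [M] toward zero. Treat protein, buffer and peptide separately with pH-equilibrated Chelex, remove the resin, and melt alongside matched untreated samples. Tm(untreated) − Tm(treated) estimates the increment, whose typical size is unknown. Confirm it with EDTA and metal add-back. Report the treated baseline, and calculate the peptide shift between treated samples.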